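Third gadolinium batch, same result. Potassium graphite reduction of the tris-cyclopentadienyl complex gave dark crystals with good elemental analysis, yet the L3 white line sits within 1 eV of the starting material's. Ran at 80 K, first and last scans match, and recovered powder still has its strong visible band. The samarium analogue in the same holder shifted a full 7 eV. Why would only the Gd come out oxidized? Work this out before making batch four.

The Gd most likely isn't oxidized, and I don't need batch four yet. Samarium's added electron enters 4f, which screens the core strongly and moves the white line about 7 eV. Gd(II) in a tris-cyclopentadienyl environment is 4f7 5d1, so its 4f count is unchanged and I should expect a shift of 1 eV or less. The surviving visible band, matching scans and Sm control all argue against decomposition.

My quickest check is to align the existing scans on their reference foil, pin down the small shift, and compare second derivatives with identical light smoothing. The precursor's faint shoulder gives an extra minimum about 2 to 3 eV below the white line maximum, which vanishes on reduction. If it is clear in the precursor and absent from my product at comparable noise, that supports mostly Gd(II) in the beam.

A merely weakened minimum means some Gd(III), which elemental analysis and the intense colour could hide. To estimate how much, I'll dissolve a weighed portion of recovered powder in cold, dry THF and compare its molar absorptivity with the literature value. If it is low, I'll recrystallize cold and remeasure.

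For independent evidence, I'll run EPR against the precursor, then susceptibility if needed, expecting up to about 8.9 Bohr magnetons against 7.9 for Gd(III). A crystal structure should show metal to ring centroid distances only about 0.03 Å longer, compared with 0.1 to 0.2 Å for a 4f reduction.

Next beamtime, I'll run a 1:1 mixture with the precursor to confirm that I can see a weakened shoulder. I'll also expose one portion to air and rescan it, so I know what oxidized material really looks like.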